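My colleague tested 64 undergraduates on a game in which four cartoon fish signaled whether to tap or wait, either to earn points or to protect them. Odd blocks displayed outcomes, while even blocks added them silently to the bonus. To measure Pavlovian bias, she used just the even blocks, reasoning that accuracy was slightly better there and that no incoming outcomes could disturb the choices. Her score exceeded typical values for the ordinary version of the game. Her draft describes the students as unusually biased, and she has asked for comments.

The draft's conclusion does not follow, because it compares no-feedback blocks with a task that gives feedback. Hiding outcomes can itself raise measured bias by something like two fifths. She should have expected a high score from the blocks she selected.

Better accuracy is no reassurance. Without feedback, people tend to tap less for loss cues while changing little for win cues. Waiting to avoid a loss improves and tapping to avoid one suffers. Both movements increase bias, and total accuracy can still rise.

The main repair is to restore the odd blocks and use only those for the outside comparison. For each student and block, she should compute the four accuracies and then (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). A table should show how each condition, overall accuracy, and go minus nogo accuracy differ between block types.

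She can test the difference with the mixed model accuracy ~ action × valence × block type × centered block number, assigning +0.5 to nogo, avoid and no-feedback and −0.5 to the other levels. Extra bias in the silent blocks appears as a positive action × valence × block type coefficient, whose slope should vary by student if estimable. Since even blocks come later, she should estimate the time trend without assuming a decline and compare them with adjacent odd blocks. A logistic fit to individual trials will show whether the result depends on using percentages.

Even a clear increase would leave the mechanism unknown. Students may feel less control, or they may simply grow cautious while go-to-win stays at ceiling. She should compare learning models that let go bias, Pavlovian weight or both change with block type, and collect control ratings next time.

Evidence for the size of this effect is limited, so she should estimate it from her own data and avoid applying a fixed correction.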